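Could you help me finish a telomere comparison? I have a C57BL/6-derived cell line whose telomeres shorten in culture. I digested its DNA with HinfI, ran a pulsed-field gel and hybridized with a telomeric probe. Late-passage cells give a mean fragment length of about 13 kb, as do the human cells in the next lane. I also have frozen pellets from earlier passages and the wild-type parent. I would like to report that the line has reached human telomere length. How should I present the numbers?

Mouse HinfI telomeric fragments carry roughly 10–15 kb of nontelomeric DNA, because mouse subtelomeres have few restriction sites. Human fragments carry only a few kilobases. Your matching smears therefore probably conceal much shorter mouse repeat tracts, and the numbers need correcting before you compare them.

1. Digest DNA from the parent and several passages, covering the widest range of lengths you can.

2. Quantify it fluorometrically after digestion and load equal amounts on one pulsed-field gel. Run the shorter samples on a constant-field 0.7% gel too, since pulsed-field analysis can miss fragments below about 5 kb.

3. Denature, probe and subtract background. From intensities ODᵢ at lengths Lᵢ, calculate each lane's total signal, I = ΣODᵢ, and mean length, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

4. Fit M = S + kI across the mouse lanes within each gel. Zero signal means zero repeats, so S estimates the subtelomeric length. Check linearity and agreement between gels, as uneven loading or interstitial repeats can distort the fit.

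5. Report M − S, its uncertainty and the raw mean. Convert the human value to repeat length too, using its own offset or sequencing.

6. Check the ratio by quantitative FISH, mixing both species' metaphases on one slide and telling them apart by centromere position.

Provisionally subtracting 10 kb leaves you only about 3 kb, so the offset's uncertainty may rival the answer. If M does prove close to S, use nanopore sequencing. Ligate an overhang-complementary adapter to undigested DNA and measure each tract from adapter to subtelomere. Because keeping only complete telomeres favors short ones, sort reads from longest to shortest, track the running median telomere length, and stop when read length drops below it. Report that median and the fraction under 3 kb.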